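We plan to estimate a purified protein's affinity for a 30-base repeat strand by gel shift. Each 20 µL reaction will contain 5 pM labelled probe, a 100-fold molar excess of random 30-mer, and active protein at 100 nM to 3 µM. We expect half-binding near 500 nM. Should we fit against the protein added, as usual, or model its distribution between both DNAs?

A hundredfold excess of a rival catches the eye, because rivals sharing a scarce partner depress each other's binding. With limiting protein, that much random DNA can erase the shift of a selective binder and make it seem nonspecific.

For that to happen, however, the rival must take a substantial share of the protein. Your random DNA comes to only 0.5 nM. Even with several proteins on every strand, it would remove just a few percent at your lowest dose, and less at higher ones. The probe has essentially the whole supply available.

Use the ordinary fit. Plot the fraction shifted against added protein, P, fit it to P/(Kd + P), and report Kd as the apparent dissociation constant for that strand.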